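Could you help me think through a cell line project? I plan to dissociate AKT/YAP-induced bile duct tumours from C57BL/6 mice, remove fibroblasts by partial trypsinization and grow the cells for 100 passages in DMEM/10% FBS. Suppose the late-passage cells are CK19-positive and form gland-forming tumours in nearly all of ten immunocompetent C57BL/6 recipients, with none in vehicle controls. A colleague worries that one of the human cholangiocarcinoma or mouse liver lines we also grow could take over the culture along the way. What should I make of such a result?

That result would be good evidence that you have established a tumorigenic mouse cholangiocarcinoma line that can be transplanted into syngeneic hosts.

A takeover is reasonable to consider over 100 passages, but look at what the intruder would have to do. Human cholangiocarcinoma cells could be CK19-positive and form glands, yet immunocompetent C57BL/6 mice would reject them, so tumours in nearly all ten recipients effectively exclude that explanation. Mouse lines from MHC-mismatched strains would generally be rejected too. A compatible hepatoma line might grow, but it should give solid or trabecular tumours, and ordinary immortalized hepatocytes would be unlikely to give any. To mimic your result, the contaminant would essentially have to be another C57BL/6-compatible biliary-type carcinoma, and nothing you describe suggests you keep one.

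CK19 expression, glandular histology and growth in these hosts all fit descent from your AKT/YAP tumours. I would bank the cells, with the usual authentication for a new line, and go ahead with them as an immunocompetent model.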